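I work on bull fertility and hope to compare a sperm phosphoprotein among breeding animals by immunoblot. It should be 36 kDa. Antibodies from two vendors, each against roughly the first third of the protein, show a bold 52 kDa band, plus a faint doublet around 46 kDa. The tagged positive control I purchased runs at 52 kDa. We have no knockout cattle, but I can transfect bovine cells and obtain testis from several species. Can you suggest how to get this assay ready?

Most people would start by optimizing the 52 kDa signal, since two vendors and a positive control agree on it. That could give you a precise assay for the wrong protein. Antibodies to the same stretch can bind the same abundant bystander, while a tag can hold your control higher in the gel than its mass would explain. Keep both doublet bands in contention and test all three individually.

1. Ask for the exact immunogen boundaries, and treat overlapping reagents as one. Buy another antibody against a conserved region well outside them.
2. Express the bovine protein with and without its tag, alongside empty vector. Detect it with an antibody to the protein, and let the untagged lane set your expected position. Be wary of anything running above a longer tagged form with similar modifications.
3. Use transcript data to pick the age at which testis expresses the gene most, and run that tissue beside sperm.
4. If a bovine cell line expresses the gene, knock it down and confirm the loss by RT-qPCR. Probe equal loads of treated and parental cells with each antibody. A band that diminishes with all of them is your strongest evidence, whereas a slight knockdown settles little.
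5. Since you lack a knockout, find a species whose protein differs substantially within the N-terminal immunogen. A true candidate should be undetectable there with that antibody but still show with the conserved-region one. Concentrate the samples on phosphate-affinity beads beforehand, or a missing band could just reflect scarcity.

Build the assay on whichever band responds to depletion, is recognized through separate regions and travels with the untagged product. Your current antibodies may serve perfectly well for that band. If the doublet qualifies, purify each half for mass spectrometry to see whether phosphorylation explains the split. Describe anything that withstands a good knockdown as probably nonspecific.

This approach rests on limited evidence, mainly from mouse material, and 52 kDa may yet prove right. If your controls are inconclusive, publish apparent sizes without identities.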